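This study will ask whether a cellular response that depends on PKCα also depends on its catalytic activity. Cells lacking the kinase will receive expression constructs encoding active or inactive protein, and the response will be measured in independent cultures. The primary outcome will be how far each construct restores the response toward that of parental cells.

Each rescue value arises from a protein's abundance, its activity and its non-catalytic functions together. An inactivating substitution can alter all three, so one mutant's failure cannot identify catalysis as the cause. In U87MG cells, the equally inactive D463H and D463N are regulated differently, probably owing to unequal ATP binding.

We will therefore analyze both alongside wild type and empty vector, including only lines with matched, near-endogenous levels of the expressed protein. Rescue will be calculated as (mutant − vector)/(wild type − vector), without pooling mutants.

Because laboratories report differing results, we will check regulation in our cells. Dephosphorylation, degradation and partitioning in 1% Triton X-100 will be scored after 0, 4 and 24 hours of 500 nM PMA. The mutant closest to wild type will carry most weight.

Failure of both will prompt ATP titration, followed by acute inhibition, recognizing that ATP-competitive compounds can alter conformation. Rescue exceeding wild type will be flagged as a possible bypass. Otherwise, rescue by either mutant will be reported as showing that catalysis is dispensable in this setting.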